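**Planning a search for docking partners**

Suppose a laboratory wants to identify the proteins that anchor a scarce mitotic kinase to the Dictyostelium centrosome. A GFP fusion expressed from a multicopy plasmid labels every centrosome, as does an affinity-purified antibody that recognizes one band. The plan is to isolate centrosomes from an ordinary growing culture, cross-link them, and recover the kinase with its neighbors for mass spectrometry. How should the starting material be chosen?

The choice depends on when the kinase is docked, which is still unknown. Excess fusion can occupy centrosomes at the wrong stages, while the antibody might also bind a permanent component of similar size. Their agreement validates neither. If the native kinase visits only in mitosis, almost all the isolated centrosomes will lack it.

Settle the timing before harvesting:

1. Insert mNeonGreen in place of the endogenous stop codon, adding no promoter to the fusion. Confirm by PCR, and compare growth, development and mitotic duration with the parent.
2. If the signal is faint, use tandem mNeonGreen and leave expression alone.
3. Film with red tubulin every 15 seconds, scoring arrival and departure against microtubule breakdown and anaphase.
4. Divide residence time by cycle length to estimate the useful fraction of cells. Five minutes in eight hours would mean about 1%.

A brief visit calls for material enriched for that stage, whereas continuous residence justifies the original plan. Cross-reaction is only a possibility, so test the antibody on null or depleted cells before using it to recover partners.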